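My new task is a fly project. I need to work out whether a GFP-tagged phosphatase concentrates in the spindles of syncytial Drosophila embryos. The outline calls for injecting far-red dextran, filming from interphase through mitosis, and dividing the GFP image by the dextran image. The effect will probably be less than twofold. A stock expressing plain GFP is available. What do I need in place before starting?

I need a reference I can trust. In early C. elegans embryos, dextran gathers at the spindle after the nuclear envelope opens. That isn't established for flies, but it would shrink my result.

I'll inject plain-GFP embryos first and compare both spindle-to-cytoplasm ratios once GFP's steadies. Dextran stays only if they agree near one. Otherwise, polyethylene glycol gets the first try, under the same test.

If neither passes, I'll divide background- and bleach-corrected spindle intensity by the embryo's intensity before mitosis, and compare spindle-to-cytoplasm ratios with plain GFP separately.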